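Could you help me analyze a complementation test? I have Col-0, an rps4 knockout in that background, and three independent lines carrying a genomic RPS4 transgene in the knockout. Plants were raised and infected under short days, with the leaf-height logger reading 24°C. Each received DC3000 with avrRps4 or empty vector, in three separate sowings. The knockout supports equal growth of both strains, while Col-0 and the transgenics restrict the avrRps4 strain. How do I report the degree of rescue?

The standard comparison will serve you well. Rescue becomes hard to measure when Columbia plants are kept around 22°C, where backup resistance, partly from SNC1, can make an rps4 knockout look like wild type. Your plants were at 24°C, and your knockout has no detectable protection, so that backup is not hiding anything. Use the data you have.

1. Convert counts to log10 CFU per leaf area.
2. Within each sowing, calculate each line's protection as its empty-vector mean minus its avrRps4 mean.
3. Calculate fractional rescue as (transgenic protection − knockout protection) / (Col-0 protection − knockout protection).
4. Show each transgenic line separately, with its variation across sowings. Values near one indicate full rescue.
5. Compare empty-vector counts among lines, since unusually low growth would suggest elevated basal defense.

Put the accession and temperature in the legend. Laboratories do not all see the same temperature response, so confirm that the two control genotypes separate in every sowing. If they do, this claim needs no additional temperature series.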